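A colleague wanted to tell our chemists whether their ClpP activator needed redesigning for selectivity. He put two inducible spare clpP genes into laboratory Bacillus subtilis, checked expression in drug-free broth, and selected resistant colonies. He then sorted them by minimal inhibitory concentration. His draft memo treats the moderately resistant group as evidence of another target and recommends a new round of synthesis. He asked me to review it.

The expression check was done without the drug. Exposure can induce native clpP until it swamps both spares, so that check cannot tell us the dosage on the selection plates.

The memo also assumes that two intact genes cover for a damaged third. Yet commonplace missense defects in assembly can make ClpP subunits capture their healthy partners in inactive rings. Resistance may then arise as often as in the parent. A native mutation would give strong resistance, while a mutation in a weak spare could explain his moderate group.

He should repeat the protein measurements in both strains under all four combinations of drug and inducer, and compare their resistance frequencies. Most importantly, he should sequence each copy and promoter separately in isolates from each group. Only isolates with all three intact merit genome sequencing, and there may be none. The link between locus and resistance level has thin support, which is another reason to check it directly.

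The synthesis should wait, because these colonies do not yet show any selectivity problem.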